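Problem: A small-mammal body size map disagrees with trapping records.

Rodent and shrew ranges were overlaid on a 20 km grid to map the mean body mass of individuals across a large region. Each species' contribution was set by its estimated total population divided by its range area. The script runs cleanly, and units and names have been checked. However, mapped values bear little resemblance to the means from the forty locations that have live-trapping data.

Likely cause: The weights are adding error. Population divided by area is a range-wide average, often built on a rough total, and it can let a species dominate cells where few of its members live. Leaving abundance out biases a mean only to the extent that local abundance covaries with the trait. When that relationship is weak, crude weights have little to correct and plenty of room to do harm.

Remedy: Rebuild the map with all species weighted equally, then test it.

1. Select ranges for the relevant season, cut out elevations beyond each species' limits, and confirm that the grid is equal-area. Restore any species dropped for lacking a population estimate.
2. Convert each body mass to its logarithm, t.
3. In a cell with S species, compute Σt/S. This is the essential change. For a category such as seed eaters, divide its number of species by S.
4. Within each trapping location, correlate log abundance with t, or use analysis of variance for categories. A strong relationship warns that the new map will underrepresent the traits of common species.
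5. Hold out widely spaced locations. Calculate their observed means as Σnt/Σn, with n being individuals caught per unit of trapping effort. Regress mapped on observed values and record both R² and slope.
6. Compare the old and new weights again on identical species sets. Keep abundance weights only for metrics whose validation they improve, as occasionally happens.

What to expect: Even the better map will probably flatten gradients and underestimate the highest values. Agreement in species richness is no proof of success, because lists of equal length can contain different animals.

Limits: This advice rests mainly on North American winter birds, so your trapping comparison must decide whether it holds for mammals. Remember that species differ in how readily they enter traps, and that rounding corrected counts upward may flatter equal weights. Wherever you have good local abundances, use them.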